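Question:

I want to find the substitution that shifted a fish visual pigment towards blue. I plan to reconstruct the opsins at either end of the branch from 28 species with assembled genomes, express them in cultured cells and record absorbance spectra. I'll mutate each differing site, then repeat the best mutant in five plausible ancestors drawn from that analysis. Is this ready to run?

Best answer:

Your five ancestors all come from one set of observations. Repeating a test guards against faults that vary between repeats, but a fault in the common source returns every time. Eye imaging has this trouble: collagen alters the polarization of light, so intact tissue can look like a gap in slice after slice. It takes a polarization-independent image to expose the mistake.

Your ancestors are the slices, and the choice of 28 species is built into them all. In enzyme reconstructions, thin sampling can make several recent gains of a residue look like a single old one. I would suspect the same risk in opsins, although I can't say that it affects your site. You could get five convincing blue shifts from a substitution that arose after your branch.

The spectra will establish what the residue can do, so check its timing separately. Before ordering genes, collect every usable opsin homolog, including those from eye transcriptomes, early-diverging species within each group and close outgroups. Rebuild the tree, inspect the site's probabilities at both nodes, and count its origins. Subsample to see whether placement settles as sequences are added. Claim a likely historical cause only if the change stays on your branch and shifts the revised ancestor.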